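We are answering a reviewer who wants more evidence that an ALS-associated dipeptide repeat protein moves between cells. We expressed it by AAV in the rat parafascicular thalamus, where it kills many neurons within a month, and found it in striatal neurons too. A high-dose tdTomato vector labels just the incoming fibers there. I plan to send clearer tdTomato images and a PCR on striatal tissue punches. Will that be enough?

Neither addition will settle it. Your protein destroys the projection, which makes AAV freed from dying endings a prime candidate for the striatal signal. The tdTomato pictures show containment by healthy fibers and say nothing about ruined ones. Punches include thalamic axons, so a positive PCR would not locate genomes in striatal neurons.

The priority is to put tdTomato through the same injury. Inject it mixed with the neuron-killing dose, next to a tdTomato-only group with the same particle total, capsid, promoter and endpoint. Also run the repeat construct alone at that dose and at a harmless one, confirming damage against the opposite thalamus.

Reporter that enters striatal cells only in lesioned rats means you should withdraw the claim of specific transmission. Reporter that remains undetectable with sensitive staining, while the repeat protein appears, argues in your favor.

Then replace the punches with isolated striatal neurons, and add in situ hybridization for the transcript. Vector release still rests on circumstantial evidence, and these assays test it in your own tissue. Without new experiments, tell the reviewer that both routes remain open.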